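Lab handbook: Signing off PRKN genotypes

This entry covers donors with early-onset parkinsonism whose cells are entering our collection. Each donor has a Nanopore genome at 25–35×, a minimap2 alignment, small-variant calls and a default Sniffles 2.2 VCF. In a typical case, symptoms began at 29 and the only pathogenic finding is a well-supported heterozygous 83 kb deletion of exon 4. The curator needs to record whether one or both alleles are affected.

Entering "carrier" now could mislabel a compound heterozygote. Default Sniffles can report one deletion accurately and omit a larger one on the opposite chromosome. Enter "undetermined" and work through these steps.

1. Plot binned depth across PRKN and a few megabases either side, whatever the VCF says. This matters most, because uncalled events still change depth. Widen the bins until noise in normal regions is well below a 50% shift. Calculate copy number as 2 × local depth / diploid baseline. Values near 1, 3 and 4 suggest heterozygous deletion, duplication and triplication.

2. Run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare outputs. By default, deletions over 50 kb fail when central depth exceeds about 0.66 of flanking depth, which is close to the expected 0.5. Relaxing the filter can restore a real deletion but may admit false ones, so require support from depth and junction reads.

3. Evaluate large gains by depth or optical genome mapping. They can remain uncalled after relaxed filtering and NGMLR realignment. Overlapping calls may be many times too long, so accept only those whose ends match the depth steps.

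4. Phase any two variants before recording compound heterozygosity. MLPA cannot do this, and neighbouring exon deletions on opposite alleles can mimic one continuous loss. If reads do not link the variants, order optical mapping, aiming for over 100× coverage and a molecule N50 above 230 kb. Keep the sequencing breakpoints, since optical positions can be several kilobases off.

5. Record a single heterozygous deletion only when all remaining exons have normal dosage and both relaxed and small-variant calling lack a credible second variant.

The evidence behind these settings is sparse and gives no size cutoff, miss rate or false-positive rate. Run known positives whenever the caller or version changes. Depth and SNP arrays also cannot show balanced rearrangements, so screen derived stem cell lines by comparing their optical maps with the parental cells' maps.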